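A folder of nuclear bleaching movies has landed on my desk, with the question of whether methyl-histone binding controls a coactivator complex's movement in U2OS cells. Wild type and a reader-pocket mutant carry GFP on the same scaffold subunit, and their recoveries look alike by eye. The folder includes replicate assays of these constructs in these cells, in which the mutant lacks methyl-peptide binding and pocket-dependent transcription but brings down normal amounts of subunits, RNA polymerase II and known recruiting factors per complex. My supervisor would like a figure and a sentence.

I should run the standard comparison and accept its answer. Pocket mutants become misleading when they assemble properly but shed a slow partner, which speeds them up for an unintended reason. They also mislead when they retain the activity they were supposed to lose, so that normal movement proves nothing. The assays in this folder address both possibilities for the very constructs that were imaged. Binding and its dependent transcription are gone, and partner association is intact, so I can go straight to the movies.

First, I will confirm that spot size and frame interval match between groups, and set aside movies in which the nucleus drifts out of focus.

Second, I will measure the spot, an unbleached nuclear reference and the background in each frame. My recovery curve is (spot − background)/(reference − background), divided by the average of that ratio before the bleach.

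Third, I will find each cell's half-recovery time, t½, measured to the midpoint between the postbleach minimum and the plateau. For a uniform circular bleach of radius w, apparent D is about 0.22w²/t½.

Fourth, I will show every cell in the figure, marked by transfection. A separate cluster of fast cells could mean that some lack a subunit, and a mean would conceal it.

Finally, I will estimate the mutant-to-wild-type ratio of D with a confidence interval, treating transfections as the replicates. That tells me how large a difference could be hiding behind curves that look alike.

If the interval sits closely around one, my sentence will say that methyl-histone binding by this pocket is probably not a major determinant of the complex's mobility in these cells. The legend will note that the measurement averages all tagged molecules and could miss a change in a small active fraction.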